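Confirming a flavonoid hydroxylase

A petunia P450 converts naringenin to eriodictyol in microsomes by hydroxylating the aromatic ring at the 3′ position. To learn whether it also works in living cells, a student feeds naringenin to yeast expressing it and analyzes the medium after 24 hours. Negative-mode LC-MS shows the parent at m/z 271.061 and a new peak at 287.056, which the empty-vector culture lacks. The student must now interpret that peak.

Read the peak as the expected hydroxylation, a gain of 15.995 Da. Day-long cultures can conceal such a product when oxygen is added to an aryl methyl group, because the resulting primary alcohol may continue to a carboxylic acid. Here oxygen is added to the ring, giving a phenol, which cannot take that route. No search for the acid is needed. Match the retention time and fragments to authentic eriodictyol, check replicate cultures, and report that the enzyme is active in living yeast.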